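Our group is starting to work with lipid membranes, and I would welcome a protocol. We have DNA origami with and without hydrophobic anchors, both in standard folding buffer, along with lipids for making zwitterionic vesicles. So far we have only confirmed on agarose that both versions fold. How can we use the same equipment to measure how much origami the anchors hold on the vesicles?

Binding data in this experiment arise because vesicles barely enter agarose, so any origami they carry goes missing from the free band. That happens whatever holds it there. The customary 10–15 mM magnesium can link DNA directly to headgroups, and this gets counted as anchoring. Supplementing the incubation with NaCl may fail, since sodium spreads away after loading and the sample meets magnesium from the running buffer. Your priority is therefore to exclude magnesium at every stage.

1. Transfer both origami versions into 50 mM HEPES, 500 mM NaCl, pH 7.6. Prerinse a 100 kDa centrifugal filter and wash five times with 400 µL, spinning for about two minutes at 1,500 × g. Merely diluting can leave too much magnesium.
2. Look for intact structures by atomic force or electron microscopy. If they have deteriorated, raise the NaCl, and only then try the minimum magnesium that protects them. Retest the anchor-free version after each change.
3. Form the vesicles in the same HEPES and salt solution.
4. Combine a fixed 2–5 nM of anchored origami with 0, 10, 25, 50, 250 and 500 µM lipid. Set up anchor-free samples at 0 and 500 µM. Start with an hour at room temperature, and go longer if binding is still rising.
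5. Prepare 1.5% agarose and running buffer with 20 mM Tris, 10 mM acetic acid and 0.5 mM EDTA, pH 8.3. Apply about 65 V for 90 minutes in an ice-water bath.
6. Divide each free-band intensity by the lipid-free intensity, then subtract that ratio from one to obtain the fraction bound.

The evidence is qualitative, comes from a largely single-layer design on 7:3 DOPC/DOPE, and is not consistent across labs. Accept your numbers only if the anchor-free band is unaffected at 500 µM and a well-defined anchored band shifts progressively. Even then, you have shown association, and insertion needs a separate test.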